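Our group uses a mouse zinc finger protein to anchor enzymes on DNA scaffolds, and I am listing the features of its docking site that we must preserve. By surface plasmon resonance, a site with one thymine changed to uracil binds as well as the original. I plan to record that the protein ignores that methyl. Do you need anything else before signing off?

I need two more checks, since an unchanged Kd can conceal a complex that has rearranged, apparently compensating for the lost methyl. First, measure that position as C:G and as 5-methyl-C:G, and see whether RT ln[Kd(C)/Kd(5-methyl-C)] exceeds replicate error. Second, digest end-labeled thymine, uracil and methylcytosine duplexes with DNase I, both bare and fully occupied. Restored binding with an ordinary methylcytosine footprint argues that the methyl is recognized. Cleavage changes unique to the bound uracil duplex undermine your negative result. This behavior is sparsely documented, so your protein may not show it.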